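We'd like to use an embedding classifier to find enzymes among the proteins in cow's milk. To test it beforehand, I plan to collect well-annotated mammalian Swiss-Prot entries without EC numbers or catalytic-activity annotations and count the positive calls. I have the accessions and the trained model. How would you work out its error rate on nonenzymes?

Lists like yours arise from empty database fields, which don't certify inactivity. Among comparable microbial entries, only about 60% have support for a noncatalytic role, and some currently have catalytic annotations. Those proportions aren't established for mammals, so inspect yours.

With predictions concealed, sort the entries by current names, families, catalytic annotations and cautions into enzyme, likely enzyme, supported nonenzyme and uncertain. Compare group sizes and mean probabilities, then check whether excluding both enzyme groups materially lowers the flagged fraction. Present your overall figure as positive calls on proteins without enzyme annotation, and attach the breakdown.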